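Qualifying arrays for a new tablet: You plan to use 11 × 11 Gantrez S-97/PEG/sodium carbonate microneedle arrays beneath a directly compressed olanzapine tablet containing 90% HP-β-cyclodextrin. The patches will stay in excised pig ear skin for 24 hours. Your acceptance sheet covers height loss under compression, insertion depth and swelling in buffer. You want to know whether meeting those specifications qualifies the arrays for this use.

Compression and insertion readings come from needles that have not yet swollen, and swelling readings come from gel in plain buffer. None involves pulling a hydrated needle out of skin after a day beneath a dissolving tablet. Your arrays can thus meet every specification and still fail. Under olanzapine tablets with about 80% or more HP-β-cyclodextrin, this gel leaves tips in pig skin at 24 hours, although it stays whole under glucose.

Cyclodextrin might weaken the gel, or glucose might restrain the swelling that would otherwise let it tear. Neither idea has been tested.

**Correct the formulation.**

1. Replace the gel with PVA/PVP, which keeps its tips under these tablets and matches or exceeds the olanzapine delivery of Gantrez.
2. Blend 15% PVA (85–124 kDa, 87–89% hydrolyzed), 10% PVP (58 kDa) and 1.5% citric acid by weight in water.
3. Fill the molds, allow the arrays to dry, and crosslink for three hours at 130 °C.
4. Leave the tablet as it is. Substituting glucose eliminates detectable delivery, and you should not presume that trimming the cyclodextrin will save the tips.

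**Verify any other combination.**

1. Insert about ten arrays into excised skin mounted over 37 °C buffer.
2. Cover half with the intended reservoir and half with glucose tablets.
3. Wait for the complete wear time, and note whether the reservoir has dissolved.
4. Take all arrays off at the same angle and speed.
5. Under magnification, tally the tips missing from each array and the pieces lodged in the skin.

**Act on the result.**

If the intended reservoir produces breakage, move to another gel, trying PVA/PVP first, and run the check again. If the glucose arrays break as well, also investigate the cure, the extent of swelling and the operator's technique. Once the reservoir dissolves and all needles return whole, approve the combination and use buffer swelling for routine batch checks.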